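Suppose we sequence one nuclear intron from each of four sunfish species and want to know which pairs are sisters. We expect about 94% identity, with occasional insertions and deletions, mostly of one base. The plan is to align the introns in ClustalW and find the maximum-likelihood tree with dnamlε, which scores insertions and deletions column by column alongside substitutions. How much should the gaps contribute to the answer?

These data arise in two stages. Evolution substitutes, inserts and deletes bases, leaving four strings with no gaps marked. An aligner then estimates where the gaps belong, and the tree program takes that estimate as observation.

The net benefit of counting gaps is therefore their benefit on the true alignment, minus whatever is lost through alignment error. For small simulated trees at 94% identity, the first term is a relative gain of 15–20% in correct branching orders. With ClustalW, the second term cancels it. An advantage remains on a score that includes relative branch lengths, but naming sisters depends on order alone.

It follows that gaps should start out as missing data, and that any test of them must reproduce both stages. Real introns could behave differently, so simulate a few hundred families with their length, divergence, gap sizes and likely tree shape. Remove the gaps, realign in ClustalW, and count correct trees under each treatment. Unless dnamlε leads by more than sampling error, pair the sunfish with gaps coded as missing.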